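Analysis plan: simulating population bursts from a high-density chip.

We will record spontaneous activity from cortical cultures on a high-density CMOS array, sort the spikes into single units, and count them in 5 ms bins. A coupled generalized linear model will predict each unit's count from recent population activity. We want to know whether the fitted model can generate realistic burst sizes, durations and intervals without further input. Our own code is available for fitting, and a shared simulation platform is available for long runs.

**Rationale.** We will use negative-binomial counts in fitting and simulation alike. Since sampled spikes feed back into the model, accepting a platform's default Poisson sampler can change the dynamics. In saturating models of unsorted spikes from a spontaneously bursting cortical culture, negative-binomial noise shortens bursts by destabilizing high activity. Poisson sampling with the same parameters yields frequent, prolonged bursts, while refitting under Poisson yields very sparse bursting. It is not established that this carries over to sorted units or 5 ms bins, so any use of Poisson here will depend on step 4.

**Step 1.** Before fitting, we will fix the shape r. One workable choice for electrode data is near the count separating quiet periods from bursts, and we will start from the corresponding count for our units.

**Step 2.** We will fit by negative-binomial likelihood, including adaptation and a saturating nonlinearity. At mean count λ, the variance will be λ + λ²/r, more than double the Poisson variance whenever λ exceeds r. Saturation will be retained because exponential versions of the culture model largely fail to burst unaided, despite tracking data one step ahead.

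**Step 3.** We will judge the fit by running it on its own spikes, using the same distribution and r, and comparing burst sizes, durations and intervals with the recording.

**Step 4.** If the shared platform requires Poisson counts, we will first run that same fitted model freely under each sampler over several seeds. Burst detection will be identical throughout. We will compare the between-sampler differences in duration and interval with the spread among seeds.

**Step 5.** Every exported model will include its sampler and r. If either difference in step 4 exceeds the spread among seeds, the long runs will stay in our own code with negative-binomial sampling.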